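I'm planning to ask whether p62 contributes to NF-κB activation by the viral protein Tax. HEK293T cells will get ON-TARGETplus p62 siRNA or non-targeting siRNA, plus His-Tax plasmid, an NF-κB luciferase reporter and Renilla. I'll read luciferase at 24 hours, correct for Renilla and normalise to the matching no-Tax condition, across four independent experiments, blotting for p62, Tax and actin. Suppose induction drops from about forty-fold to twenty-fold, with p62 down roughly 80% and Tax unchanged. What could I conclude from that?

Let's put the sizes side by side. We remove about four-fifths of p62 and lose half the induction, leaving a strong twenty-fold response. Those numbers need not match, because the remaining p62 may still work and Tax can engage NEMO directly. The blot shows that enough time has passed for depletion, and unchanged Tax argues against simply having less activator.

Could the ratio fool us? Going from forty to twenty could mean that the Tax signal halved or that the no-Tax baseline doubled. Renilla could also shift, although it would need a twofold change specific to Tax plus knockdown to survive our normalisation. Neither is the likeliest explanation, and we already have the raw readings to check both. Any reporter saturation would tend to shrink the difference.

Then we have unintended silencing. An siRNA can repress transcripts through a seed match of about seven bases, often by tens of percent, and a non-targeting control has a different seed. To explain our whole result, those changes would have to halve Tax-driven signalling while sparing Tax expression and escaping both corrections. That can happen with a pathway reporter, and repeating the same reagent would not expose it. However, ON-TARGETplus is chemically modified to reduce seed effects, and if we use the pool, each seed is also diluted about fourfold. Against that residual possibility, we have a measured fivefold loss of a known ubiquitin-binding scaffold in NF-κB signalling. Loss of p62 is the more likely cause.

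Provided the Tax-stimulated signal itself falls, we can reasonably conclude that p62 contributes to full Tax-driven NF-κB activation in HEK293T cells, with knockdown reducing it by about half. An independent siRNA or a resistant p62 rescue would firm up that attribution. We cannot yet say that p62 is essential, that it accounts for exactly half the activity, or that it acts by binding Tax.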